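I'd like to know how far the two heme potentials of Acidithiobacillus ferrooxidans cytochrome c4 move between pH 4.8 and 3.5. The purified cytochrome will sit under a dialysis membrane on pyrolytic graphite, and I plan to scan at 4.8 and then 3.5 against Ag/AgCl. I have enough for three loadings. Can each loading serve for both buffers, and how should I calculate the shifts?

Yes, your paired design is suitable. Acid causes trouble when a particular protein loses its direct signal on a particular surface despite staying folded in solution, as this cytochrome's partner AcoP largely does on graphite at pH 3.5. You are scanning cytochrome c4 itself, which keeps both heme waves on graphite at that pH.

Record protein-free backgrounds in both buffers, keeping temperature and ionic strength matched. Load the cytochrome and cycle at pH 4.8 until successive traces overlap. Move to 3.5, allow the buffer to equilibrate across the membrane and record at the same scan rate.

Subtract the background and locate the oxidation and reduction peaks for each heme, fitting two components if they overlap. The mean of each pair of peak potentials is that heme's midpoint. Subtract its value at 4.8 from its value at 3.5 within each loading. The reference offset cancels as long as the reference electrode stays stable.

Use all three loadings in both buffers, and report each heme's mean shift with its spread.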